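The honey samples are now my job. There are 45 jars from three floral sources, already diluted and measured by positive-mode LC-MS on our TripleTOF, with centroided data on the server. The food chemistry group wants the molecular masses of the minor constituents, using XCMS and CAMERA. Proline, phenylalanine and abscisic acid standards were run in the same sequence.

Seeing my standards as [M+H]+ won't be enough, since CAMERA gets no mass without a second related ion. With this instrument's centroided intensities, centWave's stock `c(3, 100)` prefilter may throw away most such ions unnoticed.

I'll therefore note each standard's co-eluting adducts and fragments by hand, pick peaks with `prefilter = c(0, 0)`, and reject any tighter setting that loses them. After `groupFWHM`, I'll use peak-shape correlation only if those ions stay together. I can't assume honey behaves like the few samples behind this advice, so a default run will be my check.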